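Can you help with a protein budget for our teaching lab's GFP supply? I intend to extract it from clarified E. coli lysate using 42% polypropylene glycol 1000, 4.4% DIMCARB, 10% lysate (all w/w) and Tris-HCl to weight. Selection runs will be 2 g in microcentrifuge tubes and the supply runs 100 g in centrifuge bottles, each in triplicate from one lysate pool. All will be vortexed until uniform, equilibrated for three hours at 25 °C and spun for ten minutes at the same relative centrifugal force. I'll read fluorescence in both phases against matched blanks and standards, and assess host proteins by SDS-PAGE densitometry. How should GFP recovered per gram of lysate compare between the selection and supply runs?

I'll start with the amounts. The small run holds 0.2 g lysate, 0.84 g polymer and 88 mg DIMCARB, while the large one holds 10 g, 42 g and 4.4 g. Composition and temperature match, so phase ratio, partitioning and any approach to a solubility limit should match too.

Could the bottle fall short of equilibrium? Protein diffuses across a droplet tens of micrometres wide in seconds, or minutes allowing for viscosity. Once the mixture is uniform, three hours is ample.

Settling does depend on height. Taking rough values of a 20 micrometre droplet, a density difference of 0.03 g/mL, fifty times water's viscosity and 2,000 g, I get about 1.5 cm per minute. Ten minutes covers a bottle's several centimetres, after three hours of standing and coalescence. Finer droplets might leave haze, but they would have to hold several percent of the GFP-rich phase to dent the budget.

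I also wonder about losses to the tube's proportionally larger surfaces. At roughly a few milligrams per square metre, ten square centimetres of wall and interface binds a few micrograms, against perhaps a milligram of total protein. That is under one percent, and any bulk precipitate should scale with the lysate.

I therefore expect essentially the same GFP recovery per gram of lysate at both scales, with similar purity. I would calculate it as concentration times measured phase volume, divided by lysate mass, and budget each 100 g run at about fifty times the GFP from a 2 g run.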